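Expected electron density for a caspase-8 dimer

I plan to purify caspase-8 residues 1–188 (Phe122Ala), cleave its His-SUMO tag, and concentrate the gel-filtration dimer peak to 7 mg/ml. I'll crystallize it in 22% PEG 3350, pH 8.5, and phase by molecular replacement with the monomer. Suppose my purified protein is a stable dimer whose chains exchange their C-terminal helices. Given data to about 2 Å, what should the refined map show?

A swapped dimer preserves nearly all the monomer's contacts, with some now supplied by the partner chain. Molecular replacement should therefore place your monomer well, but it will also impose the wrong connectivity at the hinge. Could that bias conceal the exchange? At about 2 Å it is unlikely, because the hinge is a small part of the scattering and the correctly placed remainder provides good phases. Expect negative difference density on the modelled turn and positive density along the real crossover. A disordered hinge could leave the connection ambiguous, but nothing here particularly suggests that.

Crystallization could also select a minor monomer population. That would require the dimer to come apart during crystal growth, which means unpacking buried helices. With a stable, isolated dimer at 7 mg/ml in mild PEG conditions at pH 8.5, I would not expect it.

The refined map should show a domain-swapped dimer of the tandem death effector domains. Each chain's density should run through an extended hinge into its partner, where its C-terminal helices complete the partner's second death effector domain. You will see two largely monomer-like units, each built from both chains. If the asymmetric unit contains only one chain, display the symmetry mates, since the dimer may lie on a crystallographic twofold axis. Omit the hinge residues, refine, and rebuild into the resulting density to establish the crossover.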